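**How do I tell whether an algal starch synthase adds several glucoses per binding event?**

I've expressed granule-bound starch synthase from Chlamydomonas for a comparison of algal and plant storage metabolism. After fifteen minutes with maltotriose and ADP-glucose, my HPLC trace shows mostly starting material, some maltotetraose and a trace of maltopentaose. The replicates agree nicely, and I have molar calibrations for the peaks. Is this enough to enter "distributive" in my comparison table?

**Best answer**

It supports that entry only for very short chains. These enzymes can change behavior abruptly with degree of polymerization (DP). The barley version seems distributive until chains build up at DP7, then appears modestly processive from about DP8, with around triple the activity. Your reaction stopped well before that region. Simply switching to DP7 could mislead you too, since faster reuse of its products would resemble processivity.

That picture rests on indirect evidence from one enzyme, so begin by finding out whether yours has a similar step. Assay every length you can buy by coupled ADP detection, using 10 mM acceptor and 1 mM ADP-glucose.

The essential experiment is a pair of time courses, one on maltotriose and one on an acceptor at or above any step you find. DP8 to DP10 is a sensible first guess. Supply 5 mM acceptor and 7.5 mM donor, and collect aliquots from a few percent conversion through to donor depletion, so the short chains have time to cross the boundary. Ignore later aliquots, because reversal driven by ADP reshuffles lengths. Rising peaks shorter than your acceptor are the warning sign.

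Next, calculate what an enzyme that always lets go would make:

dc(n)/dt = k(n−1)c(n−1) − k(n)c(n)

Here c(n) is the molar concentration at length n, and k(n) is its relative rate measured with subsaturating acceptor. Reuse your last measured k for longer chains, then try higher and lower values. Match simulations to both experiments by total glucose incorporated.

Distributive growth at similar rates produces a traveling bell shape, which you can see using soluble starch synthase I as a control. Suspect processivity if a long tail emerges while the acceptor still exceeds its first product. Because fast rebinding also makes tails, plot the multiply extended share of the long acceptor's products against conversion. A positive intercept at zero supports processivity.

Give your table one entry per length, and note that amylopectin could change the outcome.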